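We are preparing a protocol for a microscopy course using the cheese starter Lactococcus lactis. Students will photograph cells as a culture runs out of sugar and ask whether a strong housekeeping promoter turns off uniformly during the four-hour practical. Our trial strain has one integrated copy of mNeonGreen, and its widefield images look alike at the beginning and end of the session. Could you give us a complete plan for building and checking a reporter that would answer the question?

You need a degradation tag to remove old protein, and you should choose it by observed visibility before speed. The familiar ssrA variant from E. coli work, ASV, can cost far more brightness than its decay rate suggests. In Streptococcus pyogenes, it leaves single-copy mNeonGreen almost invisible. LDD, often regarded as non-degradable, keeps those cells visible and loses about half its signal in three hours without translation. This rests on one strain, promoter and fluorophore, so retest it in Lactococcus.

1. Encode codon-optimized mNeonGreen followed by the full L. lactis ssrA tag, with its last three residues changed to LDD, and a stop. Derive an ASV version by PCR.
2. Integrate both, along with untagged and promoterless controls, at the same site, because location affects expression.
3. Use a low-autofluorescence defined medium that supports your strain. Rich broth can mask the signal in plate readers.
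4. Image growing cells with a 100× objective, starting around 300 ms. Reject any variant that is not clearly brighter than the promoterless control, however quickly it decays.
5. Confirm susceptibility, then treat exponential cultures with 100 µg/mL spectinomycin or water. Using background-subtracted fluorescence, calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k.
6. Select the mildest visible tag that fades enough during the practical. If LDD proves stable in your species, consider ASV, provided it passed the visibility check.
7. Photograph cells during growth, at arrest and hourly afterward. With a half-life near three hours, complete shutdown should remove about 20% of the signal by one hour, half by three and 60% by four.
8. Block translation again at arrest, since decay may change. Compare treated and untreated single-cell distributions before attributing bright cells to ongoing expression.

Tell students to expect dimming rather than darkness. A reporter this slow cannot separate shutdown times that differ by minutes.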